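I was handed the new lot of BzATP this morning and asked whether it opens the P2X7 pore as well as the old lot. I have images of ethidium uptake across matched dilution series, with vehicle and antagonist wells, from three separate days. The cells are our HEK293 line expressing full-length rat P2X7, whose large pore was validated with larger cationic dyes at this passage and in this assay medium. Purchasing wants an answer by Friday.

Do I trust ethidium to represent the pore here? I would hesitate with an unfamiliar cell type, where a small dye might get in although bigger molecules cannot. But large-pore formation is already established in these very cells, and I am only comparing agonist lots. The images I have will do.

I'll threshold against vehicle, calculate the positive fraction per well, and check that the antagonist suppresses it. Then I'll fit concentration-response curves and accept the new lot if its EC50 and plateau match the old within our usual tolerance.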